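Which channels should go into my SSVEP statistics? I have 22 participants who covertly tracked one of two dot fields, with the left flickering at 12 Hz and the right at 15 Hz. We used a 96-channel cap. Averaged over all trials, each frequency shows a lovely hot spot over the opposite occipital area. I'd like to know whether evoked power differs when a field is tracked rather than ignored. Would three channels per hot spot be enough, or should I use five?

The largest response and the largest attention effect need not share a hemisphere. Modulation can be ipsilateral, so either channel set could miss it. Selecting from pooled trials only avoids circularity.

Contralateral gain also occurs, so use all 96 channels in a cluster-based permutation test of tracked versus ignored. For each field, threshold paired t-values at p < .05 and sum adjacent ones sharing a sign. Compare their absolute sums with the maxima from at least 1,000 random sign flips of participants' entire difference maps, correcting for both frequencies. Plot the difference beside both condition maps to see where it falls.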